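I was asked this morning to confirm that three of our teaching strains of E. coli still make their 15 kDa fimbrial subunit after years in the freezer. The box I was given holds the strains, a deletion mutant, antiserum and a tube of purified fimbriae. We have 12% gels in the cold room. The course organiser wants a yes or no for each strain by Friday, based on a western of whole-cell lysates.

Ordinarily I would look for bands level with the purified material, but that assumes the rest of the sample has no effect on mobility. Lysate can make CfaB, a similar-sized subunit, run above its purified self. If mine behaves likewise, I could fail three good strains.

So my first gel needs a reference that is also in lysate. I will grow all four strains alike and load equal cell equivalents. Before adding sample buffer, I will put purified fimbriae into part of the mutant lysate, aiming for the test bands' intensity. The standard should be mature and untagged, which matters because spiking cannot correct for a tag.

My lanes will hold pure fimbriae, spiked mutant, the three strains and plain mutant. A yes requires a band level with the spike and absent from plain mutant. The CfaB evidence comes from one gel system, so I will repeat the run to set my own tolerance. If a strain is borderline, I will spike its lysate and look for one stronger band or a doublet. My report will claim production only, since surface display needs agglutination or immunogold labelling.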